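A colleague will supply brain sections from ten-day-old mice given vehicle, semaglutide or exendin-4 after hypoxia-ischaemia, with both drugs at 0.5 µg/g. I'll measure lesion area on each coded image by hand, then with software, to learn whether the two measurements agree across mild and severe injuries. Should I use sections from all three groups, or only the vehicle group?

Observer bias would be most readers' worry, but you trace coded images before seeing the software's answer. The matched dose is more interesting, since a uniform condition can shortchange a candidate with different requirements. An Aspergillus mutant, for example, makes far fewer spores on standard taped plates than it can on deep, unsealed ones, while the normal fungus fruits either way.

Such a handicap may well affect these brains. Unlike exendin-4, semaglutide at that dose can cause lengthy hypoglycaemia and deaths, probably obscuring protection. Anyone ranking the drugs would need glucose readings and a lower-dose retest with glucose support.

That error requires a comparison between treatments, however, and yours is between two measurements of one image. Whatever made a lesion large, hand and software face the same lesion. Use all three groups, which gives you more brains and probably a wider spread of severity, and plot each pair's difference against its mean.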